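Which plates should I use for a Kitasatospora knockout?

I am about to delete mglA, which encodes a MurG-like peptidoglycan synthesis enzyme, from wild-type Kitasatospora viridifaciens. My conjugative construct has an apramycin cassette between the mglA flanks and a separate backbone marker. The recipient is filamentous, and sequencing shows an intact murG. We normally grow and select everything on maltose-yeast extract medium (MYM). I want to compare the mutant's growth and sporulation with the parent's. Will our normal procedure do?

Yes, use MYM. The recovery medium becomes a problem in this species when you delete murG and leave the cell dependent on MglA. That mutant can be unobtainable on MYM despite growing well there later, so it is selected on high-sucrose L-phase medium first. You are removing mglA while murG stays intact. The usual enzyme keeps making wall precursor, and this deletion is readily obtained on MYM.

1. Conjugate the construct into the parent using your standard mating procedure, and incubate at 30°C. Include a recipient-only plate to check that selection works.
2. After about 20 hours, overlay with apramycin at 50 µg/mL and with nalidixic acid to remove the donor. Treat the timing as a starting point.
3. Allow about a week for colonies, and keep the plates for two.
4. Restreak exconjugants on MYM to allow the second crossover. Patch single colonies to find those that resist apramycin but have lost the backbone marker.
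5. Purify the candidates and check both replacement junctions by PCR. Also run a sensitive PCR inside mglA, using parental DNA as a positive control and primers that do not amplify murG. These cells carry multiple chromosomes, so resistance alone does not prove that every copy is gone.
6. Plate several independent confirmed mutants beside the parent on the same batch of MYM. Compare hyphae, colony growth and sporulation after about seven days.
7. If you want to look for subtler wall defects, compare growth on low doses of penicillin and ampicillin, with tetracycline as a control that does not target the wall.

If no exconjugants appear, check the donor, construct and mating efficiency first. A sucrose step would add work here, and prolonged osmotic stress can select variants that proliferate without walls, which would muddy your comparison.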